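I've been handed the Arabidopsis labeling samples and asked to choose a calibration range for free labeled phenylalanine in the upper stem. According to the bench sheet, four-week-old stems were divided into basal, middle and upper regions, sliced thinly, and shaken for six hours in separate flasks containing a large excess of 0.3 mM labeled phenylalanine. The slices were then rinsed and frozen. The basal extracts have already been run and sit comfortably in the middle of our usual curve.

Do I need much lower standards for the upper tissue? I would if whole stems had drunk through their cut ends. Then the lignifying base gets the phenylalanine first, apparently consuming so much that free label higher up is some twentyfold lower.

These regions were separated before labeling, though, and each had its own bath. No basal tissue stood between the upper slices and their supply. I'll use the usual curve and the same dilution as for the basal extracts, checking as always that the readings fall within range.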